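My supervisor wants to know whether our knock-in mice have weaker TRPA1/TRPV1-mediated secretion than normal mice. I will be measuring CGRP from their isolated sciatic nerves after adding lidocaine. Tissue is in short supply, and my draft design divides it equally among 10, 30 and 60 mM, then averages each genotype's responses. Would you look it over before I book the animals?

Drop the upper two doses and give all your nerves 10 mM. There, secretion falls by over nine tenths when either channel is missing. By 30 mM, normal nerves yield less and a channel-independent process, partly driven by stored calcium, lifts defective nerves to a similar level. There is no reason to expect 60 mM to restore specificity, and averaging would dilute your effect.

Apply one five-minute stimulus per nerve at 32°C and pH 7.4, subtract the baseline collected just before it, and run a Mann–Whitney test between genotypes.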